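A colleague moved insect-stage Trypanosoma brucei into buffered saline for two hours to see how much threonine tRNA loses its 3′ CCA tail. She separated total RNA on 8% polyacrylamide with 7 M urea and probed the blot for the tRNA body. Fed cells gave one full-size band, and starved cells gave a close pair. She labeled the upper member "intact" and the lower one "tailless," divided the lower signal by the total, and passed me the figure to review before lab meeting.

This calculation probably reports the intact fraction as the trimmed fraction. In this organism and gel, tailless threonine tRNA runs slightly above the mature form, despite being three nucleotides shorter. Folding that survives in urea may be responsible, although the cause is not established.

The labels need to come from the 3′ ends. She should deacylate an aliquot, ligate an adapter using a splint that requires the complete tail, and blot it beside an unligated control. Only intact tRNA should shift, and I expect that to be the lower band. Alkali alone should leave the upper band in place, and leader and trailer probes should miss it, excluding charged tRNA and precursor.

She should also run fed, starved and refed samples together and count sequencing reads with complete, partial and missing tails. The upper band and the tailless reads should rise with starvation and fall with refeeding. Once these agree with the ligation, she can report trimmed / (trimmed + intact), with the upper band as the numerator.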